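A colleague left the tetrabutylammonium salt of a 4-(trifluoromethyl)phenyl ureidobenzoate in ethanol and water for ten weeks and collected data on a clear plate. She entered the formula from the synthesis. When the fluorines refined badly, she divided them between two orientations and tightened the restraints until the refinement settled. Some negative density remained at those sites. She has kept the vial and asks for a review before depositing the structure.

Density like this can arise in two ways. Usually a CF₃ group occupies several rotational positions. However, in a basic salt with NH para to CF₃, weeks in wet solvent can also allow hydrolysis to COOH. Fitting CF₃ there adds ten electrons, and split sites with tight restraints can hide much of the excess. A stable refinement therefore does not establish identity. Evidence for the conversion is scant, and its rate and mechanism are unsettled, so she should test it directly.

1. She should first strip out all six fluorine sites, refine the remainder and inspect the difference map. Two peaks about 123° apart around a planar carbon, usually close to the ring plane, indicate carboxyl. Distances near 1.21 and 1.31 Å suggest the acid, while two near 1.25 Å suggest carboxylate. CF₃ produces three peaks near 1.33 Å and 106° apart, or an annulus. The aryl–carbon distance cannot decide the matter.

2. She should compare the liquor, washed crystals and original solid by high-resolution negative electrospray mass spectrometry. Conversion removes 23.998 Da. The crystals must be run separately because their composition may differ from the solution's.

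3. If fluorine NMR is available, she should see whether the signal near −60 ppm has been lost.

4. If the group is carboxyl, she should refine two oxygens without restraints and place the proton using the map, bond lengths and O···O contacts of 2.5–2.7 Å. Hydrolysis releases acid, so the cation count and formula need revisiting.

5. She should restore her split model only if fluorine is supported, and consider a mixture only if the crystals contain both species.

Deposition can follow once the map is flat, the ellipsoids are sensible, the charges balance and the mass agrees. A converted product must be reported as a different compound. In that event, she should try rapid growth from fresh solid in dry solvent and check stored solutions of close analogues before using them.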